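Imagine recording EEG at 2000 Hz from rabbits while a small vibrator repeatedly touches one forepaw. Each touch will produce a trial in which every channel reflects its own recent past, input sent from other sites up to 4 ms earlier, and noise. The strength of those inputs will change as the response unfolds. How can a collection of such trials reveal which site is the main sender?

Most people would first fit one General Linear Kalman Filter to all trials. With typical constants at this rate, that obscures the driver in whisker-evoked rat EEG despite fitting well, so check rabbits against a known driver.

Delayed inputs imply x(t) = Σ A_k(t)x(t−k) + noise, where x holds the channel voltages and k runs from 1 to 0.004 × 2000 = 8. Each trial follows this equation, so each supplies its own noisy estimate, and averaging reduces that noise. Therefore, filter trials separately with both constants at 0.02, average their squared partial directed coherence, and select the largest outflow.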